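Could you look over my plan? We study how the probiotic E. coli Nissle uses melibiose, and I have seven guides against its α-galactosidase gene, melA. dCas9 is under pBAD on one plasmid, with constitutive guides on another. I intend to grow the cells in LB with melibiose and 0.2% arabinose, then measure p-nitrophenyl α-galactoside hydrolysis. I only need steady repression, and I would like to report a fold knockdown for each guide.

A quick run could credit your guides with repression caused by arabinose. The melibiose operon is catabolite-sensitive, and 0.2% may depress it enough to make all seven look alike. Treating the control identically would not reopen that gap.

I would make zero arabinose your working condition and let background pBAD transcription supply dCas9. For gusA, that can deliver around hundredfold silencing. I cannot promise the same for melA in Nissle with two plasmids, so begin small.

1. Choose three guides binding the non-template strand near the start of melA.
2. Grow them and an empty-guide strain in selective LB with melibiose as the only added sugar. Grow the empty-guide strain without melibiose too.
3. Wash the cells and run your enzyme assay on permeabilized samples, normalizing linear rates to cell amount.
4. Check that melibiose strongly activates the control and that at least one guide returns activity close to baseline.

If both hold, test all seven that way and report induced control activity divided by guide activity. If all three are feeble, introduce arabinose in very small increments, stopping before control activity falls.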